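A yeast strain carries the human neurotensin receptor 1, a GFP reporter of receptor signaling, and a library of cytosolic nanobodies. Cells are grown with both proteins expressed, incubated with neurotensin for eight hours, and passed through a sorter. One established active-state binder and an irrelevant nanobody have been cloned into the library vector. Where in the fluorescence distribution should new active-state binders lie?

Reporter output depends on both how many receptors reach the surface and how well each signals. Below saturation, write output as kNs, with N surface receptors, signaling s per receptor, and a constant k. Dividing binder by control gives:

R ≈ (N/N₀) × (s/s₀).

Competition with G protein lowers the second factor, and expecting dim cells assumes the first equals one. But human receptors often traffic poorly in yeast, and a coexpressed stabilizer can apparently chaperone them. If surface receptor rose eightfold while each receptor retained half its signaling, R would be four. Without a delivery gain, the same binder would halve output. The binding site cannot settle the direction.

So titrate neurotensin on the benchmark and control, and calculate background-subtracted R at zero and maximal agonist. If stimulated R exceeds one, collect bright cells, retaining twofold enhancers, then counter-sort for control baseline without agonist. If it is below one, collect dim cells. Retransform hits and check specificity and agonist-affinity shifts. Chaperoning rests on limited correlative evidence, so measure surface receptor too.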